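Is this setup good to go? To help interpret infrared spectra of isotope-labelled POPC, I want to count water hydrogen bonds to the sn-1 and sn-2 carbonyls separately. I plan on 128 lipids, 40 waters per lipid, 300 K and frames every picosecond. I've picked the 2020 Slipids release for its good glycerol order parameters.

Best answer: You are choosing a model for its accuracy in one place and taking measurements in the place next door. Adjustments that bring one segment into line can push an adjoining segment out, so the credentials may not carry over.

That is probably what happens to the chains in this release. Its two POPC esters sit at the same depth, whereas sn-1 is expected on structural grounds to be more buried. Water thins out steeply in this zone, so your carbonyls could look too similarly hydrated, and you might dismiss hydration as the source of a spectral difference. The effect on the counts themselves still needs testing.

Start from the original Slipids instead. The update has about four times the sn-1 order error, and area per lipid won't reveal it. Run both versions with 1.4 nm cutoffs and compare upper-chain order with NMR, watching sn-1 C2 and C3 for false splitting, meaning hydrogens on one carbon that differ by over 0.02. Then confirm that the sn-1 ester is nearer the bilayer centre by more than the block-averaged uncertainty. These tests favour the original, but since your claim is chain-specific, count the hydrogen bonds in both.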